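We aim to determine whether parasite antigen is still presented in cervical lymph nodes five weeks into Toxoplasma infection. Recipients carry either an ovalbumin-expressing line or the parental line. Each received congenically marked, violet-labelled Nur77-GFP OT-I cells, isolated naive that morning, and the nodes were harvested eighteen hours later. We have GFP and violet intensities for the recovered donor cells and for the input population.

GFP will be the primary outcome. The reporter can miss recognition when culture-expanded cells are read a week after transfer, possibly through carryover or decay, and division must then decide. These cells were naive and were collected at eighteen hours, so they bring no signal from culture, any induction is recent, and they have not had time to divide.

We will gate donors, set the GFP threshold on the input cells, and compare the percentage positive per mouse between infections. A reproducible increase over parental infection will indicate antigen recognition.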